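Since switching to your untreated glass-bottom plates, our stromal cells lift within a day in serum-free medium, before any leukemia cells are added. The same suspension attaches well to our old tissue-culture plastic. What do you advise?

The glass most likely needs coating. It holds cells less well than tissue-culture plastic, and serum-free medium supplies little attachment protein. I'd start with fibronectin:

- Cover the glass with 10 µg/mL fibronectin in PBS (about 50 µL per well in a 96-well plate) for one hour at 37°C. Aspirate and seed before it dries.
- If your assay allows, seed in the usual serum-containing growth medium and let the cells spread for 24 hours, then rinse gently twice with warm serum-free medium.
- Aim for 70 to 80% confluence, since dense layers can contract and peel. Pipette slowly against the wall and keep the cells covered.

On one plate, compare bare and coated glass, each with and without the serum attachment step, and run your old plastic alongside. Follow them for the full assay length. If coating alone works, you can stay serum-free throughout. Sheets peeling from the edge suggest overcrowding, while bare patches where the tip points suggest pipetting damage.

If fibronectin isn't enough, try collagen I at 50 µg/mL, rinsed well before seeding. Should both fail, switch to tissue-culture-treated, optical polymer-bottom plates, which suit most imaging.

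Once you have a coating that works, recheck baseline leukemia survival and a reference drug, because adhesion to fibronectin can change drug sensitivity.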